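Seeing nearly every main ion in a metabolite run, you might think that peak picking had worked. Yet on centroided TripleTOF data, centWave's default intensity filter removes many weaker companion ions, which the software needs to infer each compound's mass.

Prion blots can mislead too. Disease-associated protein normally survives protease and shifts to a smaller size. Dried on steel, it can survive without shifting, possibly because attachment shields its cleavage sites, so insisting on the shift misses contamination. Both tests demand something that only some true cases have.

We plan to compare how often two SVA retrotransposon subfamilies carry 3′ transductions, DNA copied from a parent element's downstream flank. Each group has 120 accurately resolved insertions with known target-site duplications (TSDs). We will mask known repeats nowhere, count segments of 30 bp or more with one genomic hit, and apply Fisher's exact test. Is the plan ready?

Entry requirements applied before inspection concentrate their errors among atypical cases.

| Field | Requirement | What is lost |
|---|---|---|
| Metabolites | Minimum intensity | Weak companions |
| Prions | Band shift | Unshifted protein |
| SVA | Minimum length | Short transductions |
| SVA | Single hit | Segments shared with siblings |

Expect both rates to be underestimated, and unequal losses could create a subfamily difference. Merely relaxing the filter won't suffice, because tiny segments match all over the genome.

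Revise the plan, since real transductions can be about 9 bp, often only the parent's TSD.

- Confirm short segments against the bases immediately after candidate parents' tails.
- Among multiple hits, exclude probable transduced copies, which are followed by poly(A) or enclosed with an SVA in one TSD pair.
- Compare the subfamilies with and without the short calls.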